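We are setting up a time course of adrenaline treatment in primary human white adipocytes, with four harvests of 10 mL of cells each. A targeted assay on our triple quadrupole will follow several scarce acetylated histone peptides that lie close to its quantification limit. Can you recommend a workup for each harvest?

A hurried run could report those peptides as undetectable because routine nuclear isolation had wasted half or more of your histones. Adipocytes carry so little cytoplasm that you can omit it. At each harvest, drain and immediately homogenize whole cells in roughly their own volume of 0.33 M H₂SO₄. Float the oil off (250 × g, 10 minutes), then mix the remaining liquid and sediment (2 hours, 4°C). Ultracentrifuge (100,000 × g, 60 minutes, 4°C) and precipitate the soluble protein with 25% trichloroacetic acid. Validation is sparse, so first compare H3 per cell equivalent before and after extraction by immunoblot.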